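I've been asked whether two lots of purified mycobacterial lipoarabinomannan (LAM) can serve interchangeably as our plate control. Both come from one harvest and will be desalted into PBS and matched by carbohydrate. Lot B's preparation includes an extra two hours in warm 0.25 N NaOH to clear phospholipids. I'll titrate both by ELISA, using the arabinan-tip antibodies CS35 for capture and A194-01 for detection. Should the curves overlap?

The obvious worry is that the extra cleanup loses material, but matching by carbohydrate covers that.

What it doesn't cover is that I'm judging amount through one small site, on molecules with different chemical histories. A probe registers only uncovered sites, so whichever sample carries more attachments will seem to contain less. Amyloid fibrils grown with an amphipol polymer can be plentiful yet barely light up their reporter dye, possibly because the polymer coats the grooves where it binds.

Does anything sit on my sites? Native LAM carries succinate esters on many arabinan tips, within the region the antibodies recognise. Alkali removes esters and spares the sugar chain. So A should look weaker, and I could easily reject it as degraded.

The size has to be looked up: deacylated LAM saturates this sandwich at about 8- to 10-fold lower concentration, probably through unmasking. B also loses its anchor's fatty acids, which would hurt coating onto plastic but brings no net penalty with antibody capture.

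I won't treat the lots as interchangeable. To check, I'll give some A an equal volume of 0.5 N NaOH, try two hours at 37 °C, neutralise, desalt and rematch by carbohydrate. I'll dilute twofold from 12.5 ng/mL, taking both alkali-treated samples four steps further. Treated A should move towards B.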